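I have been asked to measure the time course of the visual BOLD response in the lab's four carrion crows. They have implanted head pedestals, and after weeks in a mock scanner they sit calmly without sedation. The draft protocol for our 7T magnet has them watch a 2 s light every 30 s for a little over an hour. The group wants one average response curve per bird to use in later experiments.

What will keep a calm crow awake through an hour of near darkness? Habituated pigeons shut their eyes and doze on such schedules. That should dilute my average, and rejecting sleepy trials could leave too few. Each light needs to be worth waiting for.

I will seek approval to withhold water overnight, checking the duration with our veterinarian and restoring access afterward. During every light, one pump will offer water at the beak for 1 s, and another will remove it. No response is required. The pigeon amount is about 0.2 ml, which I must pilot in crows.

A rigid pedestal with the lower jaw free should make head motion negligible, and I can verify that from the realignment estimates. I will log drinking with a piezoelectric jaw sensor, subtracting a reference sensor, and check for sleep or satiety whenever it stops.

Reward recruits many areas, so I will locate the entopallium, a primary visual region, with run one and average its signal from the others. The curves will still describe light plus water.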